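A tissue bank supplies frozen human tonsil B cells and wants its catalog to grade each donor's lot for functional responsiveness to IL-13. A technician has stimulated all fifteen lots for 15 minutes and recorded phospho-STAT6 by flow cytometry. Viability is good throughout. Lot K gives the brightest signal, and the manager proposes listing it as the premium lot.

**1. Does the signal justify lot K's grade?**

It does not. Donors differ in their expression of IL-13Rα1-LOR1a, a receptor with a shortened cytoplasmic tail. This form supports STAT6 phosphorylation, yet induces many target genes poorly and antagonizes the full-length receptor. A bright lot could therefore do little the following day.

**2. What should determine the grades?**

Use a later output. Divide each lot between plain medium and 20 ng/mL IL-13, then stain for viability, CD19 and CD23 about 24 hours later. Among live B cells, calculate percent CD23-positive with IL-13 minus percent CD23-positive without it. The control must spend equally long in culture, because starting CD23 varies and can fall quickly. Retest the highest and lowest lots from second vials.

**3. Are the existing measurements still useful?**

Yes, they help explain low grades. Strong phosphorylation with little CD23 induction suggests a downstream defect, while failure of both could mean poor cells. The donor evidence is sparse and may not transfer fully to tonsil, so check by plotting one measurement against the other.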